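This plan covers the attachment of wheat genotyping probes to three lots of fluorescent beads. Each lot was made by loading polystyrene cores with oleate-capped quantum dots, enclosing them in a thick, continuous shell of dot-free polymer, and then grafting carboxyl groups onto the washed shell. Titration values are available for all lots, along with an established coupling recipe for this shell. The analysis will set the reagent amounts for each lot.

We will use the established recipe, scaling reagents to bead mass multiplied by titrated carboxyls per milligram, and confirm probe attachment by routine hybridization. Such scaling misleads when oleate-capped dots are loaded into beads whose carboxyls are exposed to them. The dots then collect at the surface and apparently block sites without lowering the titration value, so capacity has to be measured by binding and releasing a reporter. Here the dots were sealed away before any carboxyls were added and cannot reach them. No additional assay or correction for the dots is planned.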